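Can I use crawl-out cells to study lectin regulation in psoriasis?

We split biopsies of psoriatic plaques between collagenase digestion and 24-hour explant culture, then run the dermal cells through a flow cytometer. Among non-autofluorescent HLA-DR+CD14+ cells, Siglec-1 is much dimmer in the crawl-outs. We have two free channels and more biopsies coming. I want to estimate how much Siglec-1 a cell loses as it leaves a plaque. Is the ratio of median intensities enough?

That ratio could report a loss of Siglec-1 when the brightest cells simply never left the biopsy. In healthy dermis, your gate contains CD1c− macrophages, which are richer in Siglec-1 and stay behind, and CD1c+ dendritic cells, which account for nearly all the CD14+ crawl-outs.

Spend one channel on CD1c and **calculate the ratio within CD14+CD1c+ cells from both preparations**. Use that same population for any later sorting. Draw the cutoff from each preparation's fluorescence-minus-one tube, counting dim cells as positive, and make sure your collagenase spares the markers. Keep Siglec-1 out of the gating. For each patient, divide the background-corrected emigrant median by the corresponding digest median. A real decline may remain, although it could reflect culture as well as maturation.

Results from different groups conflict even for normal skin, and inflamed tissue may behave differently, so test the assumption in your plaques. Digest an explant after culture to see whether it retained the CD14+CD1c− cells, and check that few reached the medium. Also culture freshly sorted CD1c− cells for a day to see whether they stay negative.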